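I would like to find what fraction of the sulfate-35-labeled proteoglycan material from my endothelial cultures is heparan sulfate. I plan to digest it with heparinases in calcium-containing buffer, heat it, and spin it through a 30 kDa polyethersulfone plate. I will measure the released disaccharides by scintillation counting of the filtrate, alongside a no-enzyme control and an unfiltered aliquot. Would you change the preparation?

Disaccharide measurements by LC-MS depend on steady separation and clean ionization. In that work, practical experience shows amide columns losing resolution on calcium-containing digests without EDTA, and polyethersulfone plates shedding PEG-like polymers into water/acetonitrile. You are counting radioactive decays directly in the filtrate, so no column, LC hardware or ion source is involved, and I would change nothing. Digest, heat and filter with your existing plate. Subtract the no-enzyme counts from the digest counts, and divide by the unfiltered counts for the same volume to get your fraction.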